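Does "off" mean zero? People learning to reach with a rotated cursor are sometimes told to stop aiming deliberately, so that unconscious learning can be measured. Some aiming probably persists, making unconscious learning seem to improve in a second session when it hasn't.

Similarly, the light-sensing protein domain AsLOV2 is routinely "blinded" by mutation. Hours of blue light nevertheless switch off bacterial regulators that carry it, probably because its pigment still reacts. In both cases, something suppressed probably still contributes to the measurement.

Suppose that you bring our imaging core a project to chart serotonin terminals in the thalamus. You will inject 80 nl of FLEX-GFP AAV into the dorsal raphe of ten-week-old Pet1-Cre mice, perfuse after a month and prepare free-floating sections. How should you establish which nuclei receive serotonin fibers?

FLEX is your instruction to stop, or your blinding mutation, and some neurons lacking Cre express GFP anyway. Their axons enlarge the apparent projection. The share is roughly 1–10% of labeled ascending axons for lox-stop-lox vectors, and less well known for FLEX. Testing the off state, as you would for the sensor, exposes leak but cannot classify an individual fiber.

We therefore recommend co-staining every field, however specific the cell bodies look. Incubate for 48 hours at 4°C with chicken anti-GFP (1:1,000), goat anti-serotonin transporter (1:5,000) and rabbit anti-serotonin (1:5,000). Collect stacks at 63×/1.4 and one Airy unit. Chart only nuclei where transporter or serotonin staining stays with the GFP fibers through consecutive planes.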